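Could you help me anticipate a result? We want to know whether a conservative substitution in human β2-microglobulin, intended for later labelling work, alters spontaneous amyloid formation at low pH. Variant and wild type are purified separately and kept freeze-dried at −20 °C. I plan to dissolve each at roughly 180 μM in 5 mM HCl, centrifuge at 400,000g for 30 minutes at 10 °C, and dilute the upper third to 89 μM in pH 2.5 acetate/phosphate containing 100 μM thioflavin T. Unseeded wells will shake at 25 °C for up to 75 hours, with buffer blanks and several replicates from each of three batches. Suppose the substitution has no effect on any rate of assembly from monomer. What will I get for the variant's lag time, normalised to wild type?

Let's follow the protein from powder to plate. Freeze-drying can leave aggregates, and separately purified proteins could carry different amounts. If these reached the wells as seeds, they could shorten one lag without any difference in assembly from monomer.

We first dissolve in 5 mM HCl, where β2-microglobulin is unfolded, strongly positively charged and poorly screened by salt. That favours dissociation and discourages new assembly. We then spin at 400,000g for 30 minutes. In a typical small rotor, this clears particles above roughly a few tens of svedbergs, including fibril fragments, while monomer, at under 2 S, mostly stays in solution. Taking the upper third leaves both the pellet and the liquid near it behind.

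Small oligomers could remain. To change our answer, though, they would have to survive the acid, act as seeds and differ consistently between the proteins across three batches. That is unlikely, since small, reversible oligomers should simply re-equilibrate with monomer.

Could we lose unequal amounts of protein in the spin? Somewhat, but setting the final 89 μM from the supernatant's measured concentration removes that difference. Both proteins then meet the same salt, dye, surfaces and shaking. Any difference in fibril brightness drops out when we read lag from each curve's own shape or fractional rise.

We should therefore get a normalised lag time of about 1. Individual wells will scatter, perhaps by tens of percent as a rough guide, but we expect no systematic shift between variant and wild type.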